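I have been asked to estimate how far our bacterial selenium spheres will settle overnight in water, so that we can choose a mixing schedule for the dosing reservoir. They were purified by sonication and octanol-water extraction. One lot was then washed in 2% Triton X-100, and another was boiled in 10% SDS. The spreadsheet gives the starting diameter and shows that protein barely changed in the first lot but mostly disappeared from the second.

Settling speed scales roughly with diameter squared, so I need sizes after washing. Retained protein cannot justify using the starting value, because Triton strips less of the lipid-rich cap than boiling SDS yet can cause more clumping. SDS may leave size unchanged or increase it as cap goes, inexplicably even within one strain. Laboratories disagree, so I will check both lots against untreated particles, measuring cap composition separately from diameter and polydispersity. If electron microscopy shows clusters, I will measure settling directly before setting the schedule.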